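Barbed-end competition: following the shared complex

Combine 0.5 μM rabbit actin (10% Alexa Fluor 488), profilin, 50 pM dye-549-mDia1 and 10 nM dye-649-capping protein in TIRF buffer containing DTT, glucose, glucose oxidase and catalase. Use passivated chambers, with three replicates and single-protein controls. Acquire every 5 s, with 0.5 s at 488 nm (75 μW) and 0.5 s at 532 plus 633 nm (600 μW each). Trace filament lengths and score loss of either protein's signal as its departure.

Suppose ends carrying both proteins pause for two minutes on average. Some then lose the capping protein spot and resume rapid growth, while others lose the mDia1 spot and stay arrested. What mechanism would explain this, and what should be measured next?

The mDia1 dimer rides the barbed end while adding profilin-actin, whereas capping protein blocks subunit addition. Filament length therefore reports which protein controls the end independently of either protein's dye.

Could the disappearing spots simply be bleaching? A two-minute pause involves about 24 frames, or 12 s of illumination per dye, so some may bleach. However, bleached capping protein would still cap, and its disappearance would not coincide with renewed growth. Loss of mDia1 from an arrested end has no such internal check, but the mDia1-only control shows how long that signal lasts under the same illumination. Bleaching could modestly shorten the measured lifetimes or inflate that branch, but it cannot create the shared, paused state or the restarts.

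The mechanism is a ternary complex in which mDia1 and capping protein occupy the same barbed end, each weakening the other's hold. Growth stops while both are bound. If capping protein leaves, the formin resumes rapid elongation. If mDia1 leaves, the filament remains conventionally capped.

Next, measure the distribution of complex lifetimes and the fraction resolving each way. For a single-exponential distribution with a 120 s mean, the total exit rate is about 0.008 per second, and multiplying by each fraction gives the two departure rates. Compare these with the single-protein rates to quantify how much each protein accelerates the other's release. Then vary capping protein concentration, which should change how often complexes form while leaving their lifetime unchanged.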